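Natural transfer RNAs carry chemical modifications that laboratory transcripts lack. I read today that when both kinds are mixed in cell-free protein synthesis, the natural ones can take over codons intended for the transcripts, probably because those modifications make them stronger contenders. The wrong amino acid then goes into the protein.

My other reading concerned guanidine synthesis, in which iodine turns a thiourea into an intermediate for a secondary amine to attack. If the accompanying base is also a secondary amine, it captures part of that intermediate and the yield drops. In both cases, a capable participant performs badly because something else takes its opportunity.

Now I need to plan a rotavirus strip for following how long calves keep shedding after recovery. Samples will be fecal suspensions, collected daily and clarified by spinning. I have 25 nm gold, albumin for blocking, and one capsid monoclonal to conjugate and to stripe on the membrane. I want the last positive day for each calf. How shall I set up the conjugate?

My design also sends two claimants after one resource, and favoring either can deprive the other. The epitopes are my codons, or my intermediate. The conjugate has the advantage, here through time, as it binds throughout migration. The capture line could find its sites already filled, particularly in late samples with little virus, and I would conclude that shedding ends sooner than it does.

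Unlike the chemist, I cannot discard the rival, because it supplies my signal. I have to find its dose. With one monoclonal doing both jobs, heavier coating or more conjugate can weaken the line, even for washed particles and a multivalent virus. Masking is only the likely explanation, and findings conflict: some strips are best around OD 0.5, while others gain up to OD 4–6.

I will determine the minimum stabilizing loading by salt challenge, prepare 0.5, 1, 1.5 and 2 times that, and check the spectra for aggregation. Each gets tested at OD 0.5, 1, 2, 4, 6 and 8, with volume unchanged, on duplicate weak and negative fecal samples. I will adopt the strongest stable condition with clean negatives, extending the grid if it falls on an edge.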